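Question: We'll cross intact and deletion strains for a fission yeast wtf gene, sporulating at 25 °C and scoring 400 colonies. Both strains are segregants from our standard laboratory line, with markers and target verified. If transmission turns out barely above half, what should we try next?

Best answer: Look at what you've assumed is inert. A familiar background can supply activity that gets mistaken for a property of the thing tested. Kinase substrates from E. coli, for example, can come with phosphate, probably added by the bacterium, which shrinks the apparent differences between treatments. Your parents could likewise supply an antidote, and you would underrate the driver however many colonies you counted.

Strains from one line needn't have identical wtf genes, because gene conversion in a routine cross can make a paralog a suppressor. Sanger-sequence the closest paralogs in both actual parents, antidote-only ones first, since band sizes miss substitutions. Delete any suspect in both and repeat. If drive remains absent, try one integrated copy in a divergent isolate beside an empty-vector control.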